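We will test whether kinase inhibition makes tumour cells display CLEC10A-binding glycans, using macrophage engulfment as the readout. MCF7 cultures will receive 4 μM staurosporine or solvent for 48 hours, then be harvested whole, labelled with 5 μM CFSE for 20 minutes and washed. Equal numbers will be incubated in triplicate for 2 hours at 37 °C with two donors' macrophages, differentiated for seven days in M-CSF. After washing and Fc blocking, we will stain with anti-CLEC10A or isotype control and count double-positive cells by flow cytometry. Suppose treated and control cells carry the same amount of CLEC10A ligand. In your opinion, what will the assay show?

I first want to picture the cells after 48 hours in 4 μM staurosporine. That is a heavily lethal exposure. MCF7 cells lack caspase-3, which alters how they die but doesn't spare them. Harvesting the whole culture keeps the dying cells and corpses, so equal numbers will mean a largely dead or dying sample against a mostly healthy one.

Would that change uptake enough to matter? M-CSF macrophages efficiently recognise exposed phosphatidylserine and other death signals, while taking up live, unopsonised tumour cells relatively poorly. Two hours is ample, so I expect this difference to dominate. The anti-CLEC10A antibody is added afterwards and only labels macrophages bearing the receptor. It cannot tell me which receptor did the engulfing, and neither can the isotype control.

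I also wonder about CFSE, since cells with damaged membranes and reduced esterase activity label less well. That could hide some uptake, but 5 μM gives very bright labelling, and dying cells with residual activity should remain detectable. I expect it to shrink the difference more readily than erase it.

So I expect more CFSE and CLEC10A double-positive macrophages with treated cells, probably for both donors, despite identical ligand levels. Dead-cell clearance and adherent debris would masquerade as glycan induction. To test the hypothesis, I would use a sublethal exposure, match viability by annexin V and a viability dye, and measure recombinant CLEC10A binding on live cells. I would then check whether uptake falls with CLEC10A blockade or GalNAc added before co-culture, including cells killed another way as a control.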